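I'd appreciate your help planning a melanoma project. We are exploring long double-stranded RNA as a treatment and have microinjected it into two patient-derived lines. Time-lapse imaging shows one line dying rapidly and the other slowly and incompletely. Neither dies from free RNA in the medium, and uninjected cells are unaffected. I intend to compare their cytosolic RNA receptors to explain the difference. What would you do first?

Widen the comparison to TLR3, TRIF and cFLIP, because your lines could have identical cytosolic receptors and still die differently. In HeLa, injected RNA kills fully only with help from endosomal signalling. PKR stalls translation, cFLIP disappears, and TRIF can then drive caspase 8 activation. Free RNA therefore looks harmless, and spared bystanders exclude nothing inside the recipient. Whether melanoma behaves likewise needs checking.

Begin by deleting PKR, TRIF, both, or MAVS in each line and scoring injected cells throughout hours 3 to 24. Add dishes pretreated for six hours with either 20 mM ammonium chloride or 20 µM chloroquine, using G3BP1/TIAR granules to verify continued PKR activity.

Next, put most effort into joint stimulation. Express gyrase B–PKR in the PKR knockouts and compare 10 nM coumermycin, 5 µg/ml poly I:C in the medium, and their mixture. Fractional survival below the product of the individual values suggests synergy, which TRIF deletion should abolish.

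Finally, see whether cFLIP knockdown sensitises the slower line, and confirm the receptor by deleting TLR3.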